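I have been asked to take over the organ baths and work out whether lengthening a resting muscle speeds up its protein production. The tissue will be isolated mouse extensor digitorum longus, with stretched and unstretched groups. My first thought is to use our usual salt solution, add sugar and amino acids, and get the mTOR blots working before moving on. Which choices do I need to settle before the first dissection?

The solution matters most, and my blots cannot choose it for me. Stretch increases p70S6K Thr389 phosphorylation in both Krebs-Henseleit buffer and high-glucose DMEM, but the increase in synthesis is detectable only in DMEM. Adding 25 mM glucose and 1× MEM amino acids to the buffer does not fix that. I could spend weeks perfecting bands and then mistake a flat synthesis result for the muscle's true limits.

Perhaps DMEM provides something extra, but that is an untested guess, and I can proceed without resolving it.

The behavior is documented in one setup, with young males and intermittent 15% stretch, measuring at 60 to 90 minutes. I will copy those conditions. If I later change the animals, muscle or timing, I will reconfirm the response with tracer.

So both groups go into high-glucose DMEM at 37 °C with 95% O₂ and 5% CO₂, and I will swap in fresh medium every half hour. I will run the signaling samples that way too, and take my answer from ³H-phenylalanine incorporated by stretched versus unstretched muscles.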